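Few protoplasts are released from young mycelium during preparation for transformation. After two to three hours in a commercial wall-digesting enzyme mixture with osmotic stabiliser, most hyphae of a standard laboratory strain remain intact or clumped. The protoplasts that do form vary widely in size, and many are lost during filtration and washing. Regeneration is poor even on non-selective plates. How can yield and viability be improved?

The likeliest problem is poor digestion of clumped or overgrown mycelium, with osmotic or mechanical damage killing the few protoplasts released. These starting conditions suit Aspergillus and many similar fungi.

- Harvest fresh germlings before pellets form, rinse in stabiliser and disperse about 0.5 g wet weight per 10 ml.
- Try a fresh enzyme lot with both glucanase and chitinase activity, typically at 5 to 20 mg/ml, although VinoTaste needs several times more. Digest at 30°C, pH 5.5 to 5.8 and 80 rpm, checking every 30 minutes and stopping when release plateaus.
- Digest in 0.6 to 0.7 M KCl and wash in cold 1.2 M sorbitol with 10 mM Tris and 10 to 50 mM calcium chloride. Some size variation is normal, but swelling and ghosts indicate too little stabiliser.
- Filter through prewetted Miracloth, rinse it with stabiliser, spin at about 1,000 g for ten minutes in a swing-out rotor and use wide-bore tips.
- Regenerate with 1 M sucrose in both the plate and a soft overlay, poured at no more than 45°C.

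First run small digests crossing two culture ages with two enzyme preparations. Count and plate after each step to locate the losses, including plates without stabiliser to reveal surviving hyphae and spores. If washing remains the problem, digest in 1.2 M magnesium sulphate, overlay with 0.6 M sorbitol, spin and collect the interface.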